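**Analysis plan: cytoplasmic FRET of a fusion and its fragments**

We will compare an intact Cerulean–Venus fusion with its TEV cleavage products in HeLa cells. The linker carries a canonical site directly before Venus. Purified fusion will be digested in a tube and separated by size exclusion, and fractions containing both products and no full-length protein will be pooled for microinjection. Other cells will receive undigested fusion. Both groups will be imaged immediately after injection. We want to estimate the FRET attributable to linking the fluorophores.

The fragment group will be treated as fully separated. That assumption fails when the cutting is left to TEV protease co-expressed overnight in human cells, where a canonical site just before the acceptor is only partly cleaved and much of the FRET remains. Such experiments call for keeping the P1′ glycine and following it directly with FLAG. Here, cutting takes place before delivery, and full-length protein is removed by chromatography. No result depends on a protease recognizing or reaching its site inside a cell, so the existing linker will be used.

The analysis will proceed as follows.

1. We will subtract background from the donor, acceptor and transfer images.
2. We will apply the usual bleed-through corrections and three-cube calibration to obtain one FRET efficiency per cell.
3. We will average those efficiencies within each group for each injection session.
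4. We will subtract the fragment mean from the intact mean for each session.

We will report the average of those differences, with its 95% confidence interval, as the FRET attributable to linkage.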